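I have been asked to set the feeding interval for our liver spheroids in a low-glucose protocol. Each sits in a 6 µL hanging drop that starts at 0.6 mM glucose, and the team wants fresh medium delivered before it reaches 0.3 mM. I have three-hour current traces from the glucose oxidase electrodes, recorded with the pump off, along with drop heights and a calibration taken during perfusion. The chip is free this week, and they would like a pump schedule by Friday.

A schedule made by dividing current by the perfusion slope could feed these spheroids far too late. The electrode senses hydrogen peroxide made by the enzyme. With the pump off, peroxide can linger for hours and hold the current up after glucose has passed our threshold.

Some chips barely suffer from this, so my first job is to check ours. I will repeat the three-hour recording at 6 µL and 0.6 mM, with an enzyme-free, hydrogel-coated electrode in every drop and some drops left without tissue. I will calibrate before and after, since peroxide damages the enzyme. If the enzyme-free signal is comparatively small and the empty drops read correctly after allowing for evaporation, the slope will do.

Otherwise, I need to work from decay rates.

1. I stop the flow on a peroxide-only solution to get its clearance constant, kP.
2. I convert heights to volumes, fit V(t) = V0 − Et, and correct the background-subtracted current as y = I·V/V0.
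3. I fit y = a·exp(−kP·t) + c·exp(−kt), recording longer if the slow decay is unclear. Knowing kP tells me which exponent is the glucose constant, k.
4. I remove the sensor's consumption to get the tissue constant, kS = k − kE. For a thin coating collecting half its peroxide, kE ≈ S/(F·V0), with calibration slope S and Faraday's constant F.
5. I reconstruct C(t) = C0·exp(−kt)·V0/V(t), with uptake kS·C(t)·V(t).

The pump must start before that curve reaches 0.3 mM. If routine culture runs without enzyme coatings, I should predict depletion with kS in place of k.

I am assuming good mixing, a linear sensor, first-order uptake, and no peroxide removal by cells. That last assumption is doubtful for liver, and the reconstruction lacks independent validation, so I will assay drops harvested at the proposed feeding time before handing over the schedule.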